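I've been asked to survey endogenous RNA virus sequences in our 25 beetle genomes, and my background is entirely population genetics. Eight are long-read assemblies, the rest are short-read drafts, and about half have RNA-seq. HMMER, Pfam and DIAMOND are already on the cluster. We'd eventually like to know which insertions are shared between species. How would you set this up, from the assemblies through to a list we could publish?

I'd run a translated search of the assemblies themselves, since gene annotations miss decayed insertions. Pilot it on one long-read genome.

1. Search against RefSeq RNA virus proteins plus recent insect viruses, excluding retroviruses. Use DIAMOND blastx with --very-sensitive -F 15 -e 1e-5 on overlapping 10 kb windows. HMMER on six-frame translations adds divergent polymerases (RdRps). The alignments behind Pfam's PF00680 and PF05919 have included reverse transcriptases (RTs), so even strong hits can be retrotransposons. Build a tree of each alignment. If both groups appear, make separate profiles and keep hits scoring clearly higher against RdRp than RT.
2. Merge nearby hits into loci and search them against all of nr, discarding host genes and transposons. Keep those matching uncharacterised insect proteins, which may be insertions too.
3. Require host flanks, normal depth and reads spanning the junctions. Label unflanked hits provisional.
4. Assign viral groups using MAFFT and IQ-TREE, one family and protein at a time. Include RTs in polymerase trees to expose any remaining.
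5. Compare 5 to 10 kb of flanks and neighbouring single-copy genes across species. Matching junctions indicate a shared insertion, whereas similar viral sequence alone doesn't. Score loci like genotypes: present, absent (an intact empty site) or missing.
6. Map the RNA-seq to record expression, without using it as a filter.

Publish coordinates, sequences, closest virus, ORF integrity and integration evidence for each locus. Compare counts mainly among the eight long-read genomes, because insertions often sit in repeats that drafts lose. If the species are closely related, a Cactus whole-genome alignment is a good alternative for step 5.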